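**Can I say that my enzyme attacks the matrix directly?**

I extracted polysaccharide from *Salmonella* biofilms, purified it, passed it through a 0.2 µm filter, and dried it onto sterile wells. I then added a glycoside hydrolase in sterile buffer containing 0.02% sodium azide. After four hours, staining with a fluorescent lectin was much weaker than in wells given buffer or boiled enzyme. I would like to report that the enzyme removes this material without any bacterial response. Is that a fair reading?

**Best answer**

Yes, it is. The azide concentration would matter if you were relying on it to switch off a living biofilm. Established *Salmonella* biofilms can remain responsive at preservative doses and may need around 6% for 2 hours in dilute broth. That kind of experiment calls for a luminescence titration and a check that dispersal returns after washout.

Your wells, however, hold purified, filter-sterilized polysaccharide. There are no cells to respond, and the azide is only discouraging contamination. Leave it at 0.02%, since more would add a serious hazard and enough salt to risk changing the enzyme's activity.

Analyze the plate as usual. Subtract the signal of uncoated, stained wells from every reading, then calculate percent remaining as 100 × enzyme signal / buffer signal. Do the same for the boiled enzyme, and report the variation across independent preparations. Loss that occurs only with active enzyme supports direct action. Limit your claim to the extracted material, because the same polymer may be less accessible within an intact biofilm.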